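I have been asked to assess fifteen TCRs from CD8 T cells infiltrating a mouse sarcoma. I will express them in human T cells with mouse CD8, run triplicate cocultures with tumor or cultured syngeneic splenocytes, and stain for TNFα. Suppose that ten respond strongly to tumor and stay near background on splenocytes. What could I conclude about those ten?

I would be inferring no recognition from the absence of one product of recognition. Wherever a signal has requirements of its own, the event can occur unreported. A recombination reporter inside a fly gene can stay dark, possibly because the gene is silenced, so darkness doesn't establish that recombination failed.

My extra requirement is enough stimulation to make cytokine. The tumor supplies it, but splenocytes probably present less antigen. Calling all ten tumor-specific could therefore hide self-reactive receptors, and I can't say how many.

I could conclude only that they recognize tumor and make little TNFα on splenocytes. Such TCRs can still degranulate clearly, so the counterscreen needs CD107a. I'll include its antibody from the start, add monensin and brefeldin A at one hour, and read both markers at five. A reproducible rise in either, three control standard deviations above background, will count as self-reactivity. Only double negatives with working controls will be listed as provisionally tumor-specific.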